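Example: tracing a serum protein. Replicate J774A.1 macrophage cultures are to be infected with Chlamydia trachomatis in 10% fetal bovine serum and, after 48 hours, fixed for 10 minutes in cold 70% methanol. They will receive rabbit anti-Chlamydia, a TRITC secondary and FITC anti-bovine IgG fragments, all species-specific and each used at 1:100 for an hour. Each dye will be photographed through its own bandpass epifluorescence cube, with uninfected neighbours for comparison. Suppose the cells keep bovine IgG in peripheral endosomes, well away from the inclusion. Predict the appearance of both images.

Over 48 hours, a macrophage continually drinks medium, taking bovine IgG into endosomes and degrading some while fresh supply arrives. A brief rinse before fixation is too short to empty that pool. The bacteria meanwhile occupy their own vacuole.

The vulnerable moment is fixation, when membranes open and IgG might drift into the inclusion. However, cold 70% methanol also precipitates proteins as it enters. Some IgG may be lost, but a misleading image would require much of it to escape, avoid dilution in the fixative and then concentrate on the bacteria. That is unlikely.

During staining, surviving Fc receptors could capture the whole rabbit antibody, but this should add at most a haze beside the densely labelled bacteria. The anti-bovine fragments lack Fc, and species specificity prevents them from recognising the other antibodies. Bright TRITC could leak into the green image, although a proper FITC bandpass cube excites it weakly and rejects most of its emission.

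The TRITC image should therefore show bright red inclusions in infected cells, with neighbours nearly dark. The FITC image should show green peripheral dots in both infected and uninfected cells, with the inclusion appearing as a comparatively dark space. Merging them should give separate red and green structures with little yellow.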